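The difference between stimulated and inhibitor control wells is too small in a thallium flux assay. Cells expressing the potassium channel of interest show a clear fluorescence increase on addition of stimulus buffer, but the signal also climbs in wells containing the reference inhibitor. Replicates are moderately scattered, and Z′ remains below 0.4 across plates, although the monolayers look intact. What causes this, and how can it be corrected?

The likeliest cause is thallium entering through endogenous routes, chiefly the Na/K-ATPase and NKCC cotransporters, which your reference inhibitor leaves untouched. Some rise in inhibited wells is normal, but too much thallium or a long analysis window lets this background catch up with the channel signal. Incomplete block is the next possibility, followed by weak channel expression or activation.

One plate should separate these. Run expressing and parental cells with vehicle or an inhibitor concentration series, each with and without 100 µM ouabain plus 10 µM bumetanide. If inhibited wells match parental cells, the problem is background. If they remain higher, suspect incomplete block. If uninhibited cells barely exceed parental cells even with transport blocked, channel activity is limiting.

For background, keep the transport blockers if they help, limiting exposure to about 15 minutes because ouabain runs down ion gradients. Titrate final thallium from about 0.5 to 3 mM, remembering that thallium sulfate supplies two ions, and use chloride-free stimulus buffer to avoid precipitation. For incomplete block, preincubate fresh inhibitor for 20 to 30 minutes at around 30 times its IC50, solubility permitting. For weak activation of a voltage-gated channel, titrate potassium from 5 to 30 mM against thallium, choosing the combination with the best Z′.

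Before running anything, reanalyse your existing traces. Normalise each well to its own baseline and fit the initial slope over roughly 10 to 20 seconds after the addition artefact, which may rescue Z′ by itself. Look at plate heat maps too, since stripes suggest dispensing errors and edge effects suggest temperature or evaporation. Matching DMSO and dye loading times and equilibrating plates to room temperature should tighten the replicates.

If Z′ still stays below 0.5, try an earlier passage or a higher-expressing clone, ideally confirming the current by patch clamp.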